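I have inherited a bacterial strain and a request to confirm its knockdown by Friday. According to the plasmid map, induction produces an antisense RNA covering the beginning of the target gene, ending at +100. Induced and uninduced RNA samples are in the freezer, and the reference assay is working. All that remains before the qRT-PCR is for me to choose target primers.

I can't put both within the covered stretch, or I'll detect antisense and plasmid too. Moving both downstream is tempting, but that RNA might outlast cleavage at the binding site and hand me a false negative. So my main product must cross the boundary, from about +20 to about +180. It reports on the paired site, and the construct lacks the reverse primer's sequence. Findings on such local loss are few and inconsistent, so I'll also amplify +250 to +370 and see whether the two positions disagree in this organism.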